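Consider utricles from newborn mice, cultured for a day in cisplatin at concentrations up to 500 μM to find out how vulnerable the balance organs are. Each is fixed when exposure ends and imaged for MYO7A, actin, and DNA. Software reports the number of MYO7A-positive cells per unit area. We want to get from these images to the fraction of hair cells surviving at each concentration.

A cell is detected only if it is both present and bright enough. Thus M = N × p, where M is the marker count, N counts intact cells, and p is the fraction above threshold.

In cochlear explants, a day at 500 μM pushes p toward zero, probably by suppressing translation, while N barely changes. A drug-free day restores p almost to one. M therefore cannot determine N.

Measure N directly by counting phalloidin-labeled bundles or cuticular plates over intact nuclei. Survival is N(treated)/N(control) for matched areas. Whether utricles also fade is uncertain, so check M/N before and after washout.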